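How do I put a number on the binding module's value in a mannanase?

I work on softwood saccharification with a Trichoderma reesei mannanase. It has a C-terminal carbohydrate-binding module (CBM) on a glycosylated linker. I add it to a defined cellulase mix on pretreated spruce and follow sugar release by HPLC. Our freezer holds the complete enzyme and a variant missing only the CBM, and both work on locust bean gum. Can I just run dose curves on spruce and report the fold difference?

That fold difference could overstate the module's value, because it combines losing the CBM with gaining a loose glycosylated tail. Such a tail can leave an enzyme less effective on biomass than the catalytic core alone, enough to shift a dose ratio severalfold. The evidence is narrow and other groups' findings vary, so treat this as something to test for your mannanase. Activity on gum will not settle it, and neither will normal thermostability.

The essential addition is a third protein, the core with no linker, made in the same host as the others. Confirm that your existing variant ends just before the module. Then use a structure to locate the core's final helix, and place the new stop codon a few residues downstream, ahead of the serine- and threonine-rich segment. Leave that margin, since an incomplete helix may make the core less stable and spoil your control.

Next, determine all three melting temperatures and choose an incubation temperature comfortably below the lowest. Extend the core if it is unstable in your assay. Record molar activities on both isolated mannan and spruce, and load the digestions by moles instead of gum units.

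Hold the cellulases and incubation time constant while varying each mannanase at least a hundredfold, with plenty of low doses. Read off the dose that reaches the same glucose release on each curve. Do this for several targets and get intervals from replicates, because the flat part of a curve gives very uncertain doses. Then calculate two ratios:

Net benefit of CBM with linker = core dose / complete-enzyme dose.

Tail effect = tailed-variant dose / core dose.

Your proposed number is their product. A tail effect around one means the two controls tell the same story. If it is clearly above one, publish both and emphasize the net benefit. Neither is a pure CBM measurement, as the linker may act differently once its end is free. Use the spruce loading you actually care about, too, since CBM advantages can fade at high solids.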